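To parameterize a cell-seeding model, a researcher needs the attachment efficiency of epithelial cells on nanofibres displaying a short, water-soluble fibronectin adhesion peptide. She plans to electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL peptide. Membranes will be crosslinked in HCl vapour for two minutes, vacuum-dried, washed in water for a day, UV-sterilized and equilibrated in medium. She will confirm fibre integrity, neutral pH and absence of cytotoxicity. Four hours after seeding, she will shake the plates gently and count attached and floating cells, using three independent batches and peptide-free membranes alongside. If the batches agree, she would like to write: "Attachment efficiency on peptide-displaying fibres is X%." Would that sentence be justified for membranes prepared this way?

Counting both attached and floating cells gives her a sensible denominator, and her checks cover fibre collapse, residual acid and glutaraldehyde toxicity. But the sentence also says the fibres display peptide, so the peptide has to be there when the cells arrive.

It starts at 0.1 mg/mL against roughly 100 mg/mL of polymer, or about 0.1% of the fibre mass, and much of that will be buried. What holds it in place? Glutaraldehyde can react with peptide amines, and some may react in the spinning solution. In HCl vapour, though, those amines are protonated and unreactive, while acetal formation with the vastly more abundant alcohol groups is favoured. Any simple imines that formed earlier can hydrolyse in water, and unactivated poly(acrylic acid) won't form amide bonds under these conditions. The fibres could therefore crosslink well without anchoring much peptide.

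Then they spend a day in water and swell. A short, soluble peptide has at most a few hundred nanometres to travel, so even diffusion ten thousand times slower than in water would let it escape within seconds to minutes. Attraction to the poly(acrylic acid) might delay that, but salts in the medium would weaken it. I'd expect substantial loss, and anything tightly trapped inside is unavailable to integrins.

Three batches could agree simply because all lost their peptide. Higher attachment than on the peptide-free membranes would suggest that adding peptide did something, but wouldn't by itself establish surface display, and equal attachment couldn't distinguish ineffective peptide from absent peptide.

So the sentence wouldn't be justified on batch agreement alone. She should couple the peptide covalently after crosslinking, for example by carbodiimide activation of the acid groups, and confirm that it is surface-accessible after the full washing, UV and equilibration sequence. The attachment measured on those membranes is the number for her model.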